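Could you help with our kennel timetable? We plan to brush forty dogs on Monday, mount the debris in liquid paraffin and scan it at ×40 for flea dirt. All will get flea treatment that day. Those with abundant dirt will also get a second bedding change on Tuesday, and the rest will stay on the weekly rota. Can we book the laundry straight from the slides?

Your decision rests on picking out particles from clutter by eye. Such searches can miss one or two fragments, probably because they blend in. With dog brushings, microscopy therefore misses traces that wet blotting paper reveals, and some of your negatives may well be lightly contaminated.

However, a dog with a trace and a dog with nothing get the same treatment and the same rota. Only abundant dirt changes your booking, and microscopy usually finds that readily. Use the slides as planned, scanning each coverslip in rows with moderate light and the condenser lowered, and book Tuesday's laundry from Monday's list.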